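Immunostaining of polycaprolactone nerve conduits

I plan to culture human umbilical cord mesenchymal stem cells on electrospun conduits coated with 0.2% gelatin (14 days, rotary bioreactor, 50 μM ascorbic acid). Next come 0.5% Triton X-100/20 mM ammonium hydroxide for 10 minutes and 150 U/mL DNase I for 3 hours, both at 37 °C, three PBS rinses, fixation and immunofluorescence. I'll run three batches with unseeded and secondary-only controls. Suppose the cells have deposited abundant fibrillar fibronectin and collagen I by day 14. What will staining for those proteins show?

The outcome depends first on whether the matrix survives cell removal. Triton dissolves membranes, and dilute ammonium hydroxide helps lyse cells and release their contents, so soluble fibronectin and intracellular procollagen will largely be lost. Assembled fibrils are much more resistant. Mature fibronectin matrix is insoluble even in stronger detergents, and collagen I deposited over two weeks with ascorbate forms stable fibrils that ten minutes in this mixture will not appreciably dissolve. DNase of suitable purity leaves both proteins intact. Matrix can lift as a sheet from smooth glass during washing, but on an electrospun surface it is anchored around the fibres. Abolishing the stain would require nearly all of an abundant deposit to disappear, whereas modest thinning and local tears are the likely extent of the damage.

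The second question is whether the coating could imitate deposited matrix. Gelatin is denatured collagen, which some collagen I antibodies recognise, and it also binds fibronectin from serum. However, a 0.2% coating should give at most a thin, fairly even signal following the polymer fibres, unlike a dense network running across and between them. Unseeded conduits carried through the same medium and processing will show that contribution, while the secondary-only controls will show scaffold fluorescence and nonspecific secondary binding. These backgrounds are unlikely to conceal abundant fibrils.

Staining should therefore show clear fibrillar networks of both fibronectin and collagen I on the seeded, decellularised conduits, well above the controls. The two will probably overlap in part and be strongest on the surfaces the cells occupied, with less signal deep in the wall because cells penetrate dense electrospun mats poorly. That pattern can reasonably be read as cell-deposited matrix retained after decellularisation.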